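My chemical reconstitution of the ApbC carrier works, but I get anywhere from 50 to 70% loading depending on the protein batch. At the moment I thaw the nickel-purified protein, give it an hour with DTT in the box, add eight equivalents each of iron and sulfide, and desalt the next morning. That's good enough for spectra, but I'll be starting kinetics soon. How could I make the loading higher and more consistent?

My best bet is that your batches differ in how much protein can accept a cluster, because nickel eluates carry variable amounts of bound metal, oxidized cysteines and aggregate. I would add a cleanup first. Treat the protein in the box with 5 mM EDTA and 10 mM fresh DTT for one to two hours, including 2 mM dithionite if it has any color. Then gel filter anaerobically into 50 mM Tris pH 8, 150 mM NaCl, 10% glycerol and 2 mM DTT, keeping the main peak.

Check what you are calling 100%, too. ApbC is thought to bind a [4Fe-4S] cluster between two subunits, and one cluster per dimer means only two irons per monomer. Measure iron and sulfide directly, and calibrate your protein assay against the apo protein's A280, since the cluster inflates that reading and Bradford can be biased.

The next suspect is the reaction itself. Eight equivalents is already plenty, and more tends to make iron sulfide colloids. Fix the protein at 50 to 100 µM and make ferrous ammonium sulfate and sulfide stocks that day in anaerobic water. Old, wet sodium sulfide is a common source of variation. Add the iron in small portions, wait ten minutes, then add the sulfide over about 20 minutes. On one batch, compare three, five and eight equivalents per monomer at two hours, four hours and overnight. Choose the mildest condition where the desalted A400/A280 ratio plateaus without a rising baseline at 700 to 800 nm.

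Finish with a spin and anaerobic gel filtration, since colloids pass through a desalting column with the protein. Running your best and worst batches with and without the cleanup will quickly show whether the starting material was responsible.

If loading still stalls, a colorless metal such as zinc may have survived the brief EDTA treatment and be bridging the cluster cysteines. Leave a portion overnight at room temperature in 100 mM dipicolinic acid, 25 mM MOPS pH 7.0, then gel filter and reconstitute, looking for a shift toward monomer after stripping and better loading. Bridging clusters can be labile, so loading may stay partial, in which case try anaerobic anion exchange to enrich the holo form. For the kinetics, pool your batches, reconstitute once, promptly freeze sealed single-use aliquots in liquid nitrogen, and set concentrations by measured cluster content.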